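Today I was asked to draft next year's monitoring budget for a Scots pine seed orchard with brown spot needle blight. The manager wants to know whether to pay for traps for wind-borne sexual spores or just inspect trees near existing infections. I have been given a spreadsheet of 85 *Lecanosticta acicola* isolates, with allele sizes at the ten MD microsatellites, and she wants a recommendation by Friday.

My recommendation depends on evidence for sex, so a false verdict of clonality could cost her traps she needs. Testing all ten columns invites that error. MD1 contains MD11, and MD6 partly covers MD10, so those pairs would be associated however freely the fungus mates. On paper they could add about 0.04 to the association index r̄d, and clone correction would not help. I will have to check the actual effect here.

I will keep one of each pair, going by clean scoring, then missing data, then diversity. With eight markers left, I can reassign genotypes, see whether the accumulation curve flattens, and only then clone-correct. Next I will run poppr's `ia` with 999 permutations on both versions, trusting the corrected one most. I will also try the swapped partners and all ten.

If only the ten-marker run rejects random mating, I will read that as redundancy and keep the traps in the budget. If both eight-marker runs reject it, I still need to consider mixed lineages, and rejection alone would not exclude some sexual spores.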